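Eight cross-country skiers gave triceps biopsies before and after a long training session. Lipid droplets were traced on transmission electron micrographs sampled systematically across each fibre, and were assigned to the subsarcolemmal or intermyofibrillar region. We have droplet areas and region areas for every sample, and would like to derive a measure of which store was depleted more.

Divide droplet area by region area and multiply by 100 for each biopsy. Under representative sampling, area fraction estimates volume fraction, so its fall estimates depletion in that store. Compare the falls with a region-by-time interaction, treating skiers as the replicates. Location would be suspect if these areas came from Oil Red O fluorescence, which shifts signal outwards and can hide central losses. Here the droplets were traced directly on electron micrographs, so that dye error never enters the measurement. Go ahead with the regional comparison, with no restaining needed.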